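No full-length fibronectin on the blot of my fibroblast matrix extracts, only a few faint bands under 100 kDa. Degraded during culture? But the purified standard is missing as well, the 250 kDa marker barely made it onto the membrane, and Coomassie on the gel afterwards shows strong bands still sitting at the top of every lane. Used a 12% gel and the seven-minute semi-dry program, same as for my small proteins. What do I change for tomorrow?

Your fibronectin is almost certainly still in the gel. The missing standard, weak 250 kDa marker and leftover protein all point to poor transfer. Reduced fibronectin is about 250 kDa, so it barely enters a 12% gel, and seven minutes won't get it out.

For tomorrow:

- Run a 6% gel or a 3 to 8% Tris-acetate gradient, until the 250 kDa marker is well into it.
- Heat samples at 95°C for five minutes with fresh 50 to 100 mM DTT, since matrix fibronectin forms large multimers that need thorough reduction.
- Wet transfer overnight at 30 V and 4°C, in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS. For a same-day result, use 100 V for two hours with an ice pack.
- Use 0.45 µm PVDF, prewetted in methanol, and leave the stacking gel attached if it will handle.

If you only have semi-dry, use the low-percentage gel with the high molecular weight program, or about 25 to 30 minutes if your system allows.

Load 50 to 100 ng of standard, and check with Ponceau and Coomassie before committing antibody. The faint small bands could be minor fragments or nonspecific binding, favored because small proteins transfer easily. Suspect degradation only if the standard appears at full length and your extracts still don't.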